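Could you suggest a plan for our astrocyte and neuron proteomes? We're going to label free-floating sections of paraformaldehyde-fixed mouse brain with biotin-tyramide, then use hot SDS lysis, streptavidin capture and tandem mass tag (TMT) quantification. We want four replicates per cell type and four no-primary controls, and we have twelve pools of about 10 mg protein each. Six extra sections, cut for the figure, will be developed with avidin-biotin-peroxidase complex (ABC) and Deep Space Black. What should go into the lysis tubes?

Lyse the twelve unstained pools and mount the six extra sections for imaging.

Whether to keep stained tissue becomes a real decision when a whole replicate has gone through ABC and Deep Space Black. Discarding it over presumed interference can cost a usable sample, since at your input and with hot SDS lysis it should give a profile similar to unstained tissue. Your stained sections are extras, however. Every planned replicate has its full input without them, so putting them on slides costs you nothing.

Separate the figure sections after biotinylation, quenching and washing. Sonicate each of the twelve pools in 4% SDS, 1% sodium deoxycholate and 50 mM triethylammonium bicarbonate, and heat at 99 °C for an hour. Clarify, adjust to 10 mg/mL, reduce and alkylate. Dilute to 2% SDS and incubate about 9 mg protein with 340 µL streptavidin-sepharose for two hours at room temperature. Wash, digest with trypsin and assign the twelve samples to randomized TMT channels as planned.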